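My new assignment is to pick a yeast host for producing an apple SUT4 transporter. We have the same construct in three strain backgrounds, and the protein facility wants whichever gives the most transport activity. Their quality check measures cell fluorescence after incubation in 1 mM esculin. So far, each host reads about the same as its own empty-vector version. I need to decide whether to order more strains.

Before buying anything, I need to know whether this check can see the protein. The 1 mM recipe suits high-affinity transporters. A low-affinity SUT4 could be working in all three hosts and still bind too little esculin to register, in which case new strains might look just as blank.

I will give each host and its vector partner 200 µL of 8 mM esculin in 25 mM phosphate, pH 5, making sure it stays dissolved. After shaking for 60 minutes at 30 °C, I will spin at 1,300 × g for five minutes, wash twice and measure fluorescence relative to OD600. Separate wells will contain 20 mM sucrose, glucose or sorbitol during uptake. I will rank hosts by signal above their own background only if sucrose competes best.

Support for 8 mM is thin and reports disagree, so I should verify it for apple with a 1, 2, 4 and 8 mM series. Extra substrate will hardly help protein trapped inside the cell. If nothing appears, I will examine localization and radiolabelled sucrose uptake.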